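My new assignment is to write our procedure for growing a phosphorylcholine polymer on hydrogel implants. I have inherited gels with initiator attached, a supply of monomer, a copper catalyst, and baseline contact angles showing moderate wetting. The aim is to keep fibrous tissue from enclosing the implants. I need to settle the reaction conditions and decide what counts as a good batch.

Chain length is the decision that matters most. If I let growth run freely, I could get micrometres of polymer, perfect wetting, and capsules several times thicker than on untreated gel. The roughness of such layers probably overwhelms the benefit of hydration.

I want about ten repeat units. Length is roughly conversion times the ratio of monomer to free initiator, so I will use 500 mM monomer with 50 mM sacrificial 2-hydroxyethyl 2-bromoisobutyrate. The aqueous bath also needs 10 mM NaBr and CuBr₂/tris(2-pyridylmethyl)amine at 1:4, whose loading I will pilot. After at least 30 minutes of argon sparging, I will irradiate at 365 nm for 20 hours, wash thoroughly, and measure residual copper.

A batch passes if NMR conversion implies short chains, phosphorus is present on the surface, and profilometry finds it no rougher than bare gel. I should expect the contact angle to stay almost where it started.

The animal evidence is narrow, so we must still compare capsule frequency, thickness, and collagen with uncoated implants.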